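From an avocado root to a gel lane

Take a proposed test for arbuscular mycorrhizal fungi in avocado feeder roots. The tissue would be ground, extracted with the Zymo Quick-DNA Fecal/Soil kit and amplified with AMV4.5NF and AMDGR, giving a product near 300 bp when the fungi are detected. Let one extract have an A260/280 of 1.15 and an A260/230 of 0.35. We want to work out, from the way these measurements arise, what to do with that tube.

Absorbance sums everything that absorbs light, whereas a band requires enough target and a working polymerase. Ratios therefore cannot settle amplifiability. Indeed, this kit's extracts from mature, colonised Garnica coffee roots amplify at about 1.1 and 0.3.

Dilution lowers both target and any inhibitor, so try several levels: undiluted, 1:10, 1:50 and 1:250. A blank could reflect scarce target or inhibition, so duplicate each level with a spike of amplifiable target. Require a positive spike-only control and a blank no-template control. An unspiked band then demonstrates usable DNA. Keep that dilution and sequence one band.

A student asks, "How much can we trust this in avocado, and what if nothing appears?"

The coffee result is no guarantee for avocado, but a confirmed band answers for your own tube. Without one, look at the spike. If it is suppressed, clean up or re-extract, trying greater dilution first only when 1:250 remains suppressive. If it is unaffected even undiluted, target is scarce or absent, so examine the roots for colonisation and extract afresh.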